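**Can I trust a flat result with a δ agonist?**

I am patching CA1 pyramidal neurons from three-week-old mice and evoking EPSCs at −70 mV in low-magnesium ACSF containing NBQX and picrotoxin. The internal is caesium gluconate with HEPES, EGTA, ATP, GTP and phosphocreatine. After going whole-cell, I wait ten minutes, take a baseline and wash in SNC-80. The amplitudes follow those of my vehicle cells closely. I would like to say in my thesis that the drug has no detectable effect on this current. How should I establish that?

**Accepted answer**

Your standard comparison with vehicle is suitable, and you can keep your internal.

There is a known difficulty with similar experiments on AMPA currents. Dialysis strips away polyamines, which can unblock calcium-permeable AMPA receptors during the waiting period, even at −70 mV. Drugs that seem to act by relieving that block, including δ agonists and tianeptine, then appear ineffective. The remedy is 100 µM spermine in the pipette and recording from break-in.

However, your bath contains NBQX. AMPA receptors are already silenced, and you are measuring NMDA currents, so that form of occlusion cannot explain your result. Proceed as follows.

1. Confirm the current's identity by abolishing it with APV at the end of some recordings.
2. Apply the same limits on series resistance, holding current and baseline drift to both groups.
3. Divide each cell's mean amplitude in a fixed window, such as 10–20 minutes after application, by its baseline mean.
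4. Compare these ratios with those of interleaved, time-matched vehicle cells, since NMDA currents can run down. Account for cells that came from the same mouse.
5. Verify that the drug stock works in an established δ-receptor assay.
6. Give the difference and its confidence interval, so readers can see how large an effect you can exclude.

You can then write that SNC-80 did not detectably change NMDA EPSCs under these conditions.

Keep the claim to that component. Direct opioid enhancement of AMPA currents is not found consistently across labs, so if you study it later, compare cells with and without spermine yourself. It is most doubtful for µ agonists, which should also be tested in field recordings with inhibition intact and with GABA-A receptors blocked.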